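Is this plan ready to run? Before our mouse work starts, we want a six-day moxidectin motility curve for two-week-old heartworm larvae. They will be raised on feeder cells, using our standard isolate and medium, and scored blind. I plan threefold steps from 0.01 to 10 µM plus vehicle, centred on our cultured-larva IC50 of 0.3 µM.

You are borrowing a sensitivity measured in artificially reared organisms, and such organisms can be unusually easy to harm. Wheat that resists bunt fungus outdoors, for instance, can fail after chilling and greenhouse growth.

That misleads when the figure is applied to organisms reared another way. Mouse-reared heartworm larvae have a moxidectin IC50 of roughly 50–65 µM, probably because they escape the stunting of culture, so they need a series reaching two to three logs higher.

Your larvae will come from feeder cells, just like those behind your reference value, so that value applies. Run 0.01 to 10 µM with the vehicle control as planned, and fit the day-six percentage immotile.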